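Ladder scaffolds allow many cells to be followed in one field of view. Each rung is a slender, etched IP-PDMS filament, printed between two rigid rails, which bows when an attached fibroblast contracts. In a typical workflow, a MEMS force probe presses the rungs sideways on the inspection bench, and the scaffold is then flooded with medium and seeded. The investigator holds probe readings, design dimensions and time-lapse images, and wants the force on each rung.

Repeat the probing with the scaffold submerged, take k as the midspan slope of force against rung displacement, and use F = kδ within the linear range. Wetting alone can lower stiffness about sixfold, so bench readings overstate traction. Subsequent warming and two days of culture have little effect. Theory without prestress should neither replace nor rescale this measurement, because immersed rungs can remain three to eight times stiffer than predicted. These ratios come from a single design, so each new scaffold needs its own wet calibration.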